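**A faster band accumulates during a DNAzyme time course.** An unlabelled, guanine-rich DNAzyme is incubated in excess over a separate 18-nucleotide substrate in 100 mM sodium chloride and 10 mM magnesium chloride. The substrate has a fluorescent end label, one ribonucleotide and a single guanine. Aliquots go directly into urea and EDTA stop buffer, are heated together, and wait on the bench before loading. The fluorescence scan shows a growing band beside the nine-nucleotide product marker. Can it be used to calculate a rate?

Yes. A fast band can mislead when the strand being detected is itself rich in guanine. Salt carried into urea can then fold it into a compact form that runs like a cleavage product. Here the scan detects only the substrate, which has one guanine and cannot fold into a quadruplex. The DNAzyme is invisible however it folds, and any substrate that stayed bound to it would run more slowly. Read the band as product and keep the existing workup, with no added precipitation.

1. Confirm that the stop buffer supplies EDTA in excess over magnesium, so that each aliquot represents its intended time. An equal volume containing 20 mM EDTA gives a twofold excess.
2. Scan at a setting that leaves both bands unsaturated. Draw consistent boxes around substrate and product, and subtract local background.
3. Calculate the fraction cleaved in each lane as F = P/(P + S), where P and S are the product and substrate signals. This ratio corrects for uneven loading. Expect only one visible product, because the other fragment has no label.
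4. Inspect the usual zero-time and enzyme-free controls. Product at time zero suggests damaged substrate or incomplete quenching, while growth without enzyme indicates background degradation.
5. Fit F(t) = F₀ + A(1 − exp(−kt)), where F₀ is the starting fraction, A is the amplitude and k is the observed rate constant. Include several points before the reaction is half complete, and follow it for about five half-lives to define the plateau.
6. Examine the residuals. A systematic pattern may mean that one exponential does not describe the reaction adequately.
7. Repeat with independently prepared reactions and report the mean and spread.

Because the enzyme is in excess, report k as an observed single-turnover rate constant, together with the temperature, pH, salt composition and concentrations of both strands.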